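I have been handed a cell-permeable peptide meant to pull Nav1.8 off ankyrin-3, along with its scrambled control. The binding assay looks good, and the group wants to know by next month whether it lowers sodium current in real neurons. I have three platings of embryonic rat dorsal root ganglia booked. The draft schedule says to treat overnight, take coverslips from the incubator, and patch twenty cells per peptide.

These neurons will be resting, so even a good peptide should look inert. Ankyrin probably protects the extra channels that protein kinase A sends to the surface, and I need those channels there. Patching more resting cells is unlikely to help.

I will add a nontoxic dose of peptide 24 hours ahead, then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Sensitization may fade, so I will stagger coverslips and keep recording windows short and equal. Most cells go to stimulated peptide and stimulated scramble, with small resting groups alongside.

The published evidence is thin, so my pilot must show that stimulation raises conductance in scramble cells. Total sodium conductance should show this most clearly. Without that rise, a negative result tells me nothing.

Then I will patch cells under 30 µm in 500 nM tetrodotoxin and calculate Gmax = peak current density/(test voltage − reversal potential). I will call the peptide active if the culture-adjusted confidence interval shows a reduction against stimulated scramble. Any drop at rest sends me looking for toxicity or direct block.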